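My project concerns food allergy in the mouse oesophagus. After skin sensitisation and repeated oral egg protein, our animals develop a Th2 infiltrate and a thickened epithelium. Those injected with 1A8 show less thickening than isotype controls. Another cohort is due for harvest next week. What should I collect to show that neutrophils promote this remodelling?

Collect absolute eosinophil counts, because 1A8 may be removing those cells too. They can express Ly6G in allergic lungs, though the oesophagus is less well characterised. Check yours in inflamed isotype mice against a fluorescence-minus-one control.

Count CD11b-positive, Siglec-F-positive cells with high side scatter in both groups, leaving Ly6G out of the gating. Stable numbers support your hypothesis. If they decrease, compare anti-CCR3 with its isotype, ensuring equal or greater eosinophil loss with neutrophils spared. Should that also reduce thickening, you cannot yet credit neutrophils.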